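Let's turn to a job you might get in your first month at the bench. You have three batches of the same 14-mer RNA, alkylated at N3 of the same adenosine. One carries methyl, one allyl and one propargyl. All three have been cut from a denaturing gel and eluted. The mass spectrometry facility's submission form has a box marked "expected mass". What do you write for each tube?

You'll be tempted to add 14, 40 and 38. But those numbers assume that the purine survives, and an alkyl group on N3 makes C2 electrophilic. Water comes in and the ring opens, so you gain 18. Then the formyl group leaves, so you lose 28. You finish ten below the simple adduct.

For propargyl, that journey appears to be essentially over once you've purified on a gel. So write the parent mass plus 28.03. You would have seen plus 38 in the crude reaction, and plus 56 is only a stop along the way.

The other two convert partly, so give the facility three shifts each. For methyl, list 14.02, 32.03 and 4.03. For allyl, list 40.03, 58.04 and 30.05. Send unmodified RNA and crude aliquots too.

Have you lost your alkyne? No, and a copper-catalysed click with biotin azide will show you a shifted band. Just don't count on seeing the new nucleoside at 260 nanometres, where it can hide under guanosine.

We infer this mechanism and don't know its rate, so if you change the workup, search for every form.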